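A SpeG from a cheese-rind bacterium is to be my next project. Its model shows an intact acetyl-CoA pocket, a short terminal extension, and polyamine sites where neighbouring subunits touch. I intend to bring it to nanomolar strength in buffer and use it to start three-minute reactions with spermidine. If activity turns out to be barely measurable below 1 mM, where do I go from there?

It would be tempting to hunt for another substrate. Yet this one apparently binds at the joints of the assembly, and I would be diluting the assembly without it. Ligands in such places can decide how subunits fit together, and a protein that has settled in their absence may not recover within a brief measurement.

Something like this probably underlies the much lower efficiency of staphylococcal SpeG when it starts polyamine-free. Nothing guarantees that my homolog behaves alike. If it does, though, I would underestimate turnover, overestimate the half-saturating concentration, and perhaps wrongly strike spermidine off its list of substrates.

The test is to keep spermidine in every dilution and let acetyl-CoA start the reaction. I will borrow the staphylococcal amounts, with 4 mM in the 100 µg/mL stock and 0.4 mM in a 40× working stock, allowing for 10 µM carryover. Enzyme will sit at each test concentration for progressively longer periods before receiving acetyl-CoA to 1 mM. If handling is the trouble, these rates should level off well above those of unprimed enzyme under otherwise identical conditions.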